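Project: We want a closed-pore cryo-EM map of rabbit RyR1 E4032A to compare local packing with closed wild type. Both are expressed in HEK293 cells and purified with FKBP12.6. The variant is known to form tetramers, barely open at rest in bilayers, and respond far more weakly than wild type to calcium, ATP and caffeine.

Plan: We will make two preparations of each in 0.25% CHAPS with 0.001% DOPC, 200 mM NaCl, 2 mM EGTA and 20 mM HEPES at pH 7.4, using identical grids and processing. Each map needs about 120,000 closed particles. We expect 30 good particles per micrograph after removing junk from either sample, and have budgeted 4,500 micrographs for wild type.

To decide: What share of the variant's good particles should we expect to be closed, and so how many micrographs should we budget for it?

With 2 mM EGTA and no added calcium, ATP or caffeine, our buffer should keep free calcium far below the level that activates RyR1. We therefore expect even wild type to be essentially all closed, with FKBP12.6 further favouring that state. The variant's weak response to activators gives it little extra advantage here, because there are almost no open channels to lose.

Bilayers report current, so a quiet channel does not by itself prove that the gate is shut. Protein that failed to assemble would be quiet too, but we know E4032A forms tetramers, and visibly damaged particles are already excluded from our 30 per micrograph. An inactivated channel would also be silent, though it should still have a closed pore. For the variant to be largely open on our grids, it would need either a widened gate that somehow passes no current or a tendency to open in detergent without activators. Nothing we know points to either, and its low resting activity argues against the idea that it responds weakly because it is already open.

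The cytoplasmic shell may adopt several positions, and the mutation could shift local packing around residue 4032. Neither means that the pore has opened, and a packing difference is what we are hoping to see. Both proteins will also have the same CHAPS, lipid, grids and processing, so we have no particular reason to discount the variant's yield.

At 30 good particles per micrograph, 120,000 closed particles would take 4,000 micrographs if all were closed, or about 4,200 if 95% were. Collecting 4,500 gives us 135,000 good particles, which meets the target as long as about 89% are closed.

We should expect nearly all of the variant's good particles to be closed, and we can be fairly confident of that, although the exact share is a prediction. We will budget 4,500 micrographs across its two preparations, the same as for wild type.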